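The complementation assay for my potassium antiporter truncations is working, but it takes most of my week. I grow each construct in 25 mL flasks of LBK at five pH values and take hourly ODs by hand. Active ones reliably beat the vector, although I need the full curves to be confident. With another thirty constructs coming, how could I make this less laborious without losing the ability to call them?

First try leaving out the KCl, which could replace your curves with one reading. The potassium in LBK helps antiporter-deficient E. coli tolerate alkali, so the vector grows too, and raising the pH to stop it can also stop active constructs. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES-Tris at pH 8.0, avoiding KOH and NaOH. Inoculate at 1% from pH 7.0 starters without KCl, and read at 24 hours. If the vector fails and your weakest positive grows, just run that and a pH 7.0 control for each construct. Retest negatives in LBK, since low-affinity truncations may need the potassium.

Wherever you still need curves, a shaking, heated 96-well plate reader will collect them unattended.

1. Validate the format first with vector, full-length antiporter and a few truncations you've already called, including your weakest positive. Aeration differs from flasks, so look for the same ranking rather than identical curves.
2. Use your existing data to choose the two pH values that best separate active constructs from vector, plus one permissive pH to reveal toxicity. Thirty constructs at three pH values in duplicate fit on four plates, with controls on each, using only the inner 60 wells.
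3. Grow starters in a deep-well block at permissive pH, then use a multichannel pipette to inoculate 150 to 200 µL of buffered LBK to an OD600 of about 0.02. Keep your usual antibiotic and inducer concentrations.
4. Fill the outer wells with sterile medium as blanks and an evaporation barrier. Run with the lid on at your usual temperature, reading every 10 to 15 minutes for 24 hours. Setting the top heater slightly warmer, if possible, prevents condensation.
5. Calculate the blank-corrected area under each curve, scaled between that plate's vector and full-length controls. Set your cutoff from the validation run, and glance over the curves for late takeoffs that could be suppressors.
6. Repeat from independent colonies on two more days, reserving flasks and all five pH values for borderline or important constructs.

Make one batch of each medium and a glycerol stock plate in your assay layout, so each run takes roughly an hour to set up.

If you can't get a shaking reader, grow the plates in a humidified shaker and read them on any absorbance reader. You'll still visit hourly, but each time point will take only minutes.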